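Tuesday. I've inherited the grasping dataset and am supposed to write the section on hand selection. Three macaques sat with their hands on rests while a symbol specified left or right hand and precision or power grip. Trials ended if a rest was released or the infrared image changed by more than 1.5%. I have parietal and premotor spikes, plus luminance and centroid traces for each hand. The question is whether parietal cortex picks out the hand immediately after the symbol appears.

Normally I'd count hand-tuned neurons over time and trust the abort rule. But that rule only limits how far a hand moves. A monkey could flex the cued fingers slightly on every trial, and I'd mistake the command or its feedback for selection.

So I'll start with the camera traces, zeroed before the symbol so that I don't subtract away an early flinch. Can they tell me the instructed hand on accepted trials? I'll fit a cross-validated linear discriminant for each monkey, through cue and delay, and judge it against shuffled labels. Repeating this for grip will show how far any problem extends. I should also plot the hands individually beside the neural time course, since perhaps only one moves.

What matters most is whether early parietal tuning shows up in a monkey whose motion tells me nothing. If it does, that animal carries the claim. If it appears only alongside informative motion, I'll write "possibly movement-related." Three animals won't establish cause, and without electromyography I can't exclude isometric pressing.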